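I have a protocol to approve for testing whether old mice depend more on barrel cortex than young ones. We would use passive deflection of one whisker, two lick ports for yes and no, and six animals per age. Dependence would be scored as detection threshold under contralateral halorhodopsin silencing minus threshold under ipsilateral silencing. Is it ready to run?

The score assumes that switching something off removes just one function. Shared machinery often defeats that assumption, inflating the intended function's importance. Mutating a protease's catalytic residues can destroy protective binding too, so cutting gets credit for binding's work.

Here I could lose unbiased reporting along with touch evidence. Contralateral silencing can encourage "no" and ipsilateral silencing "yes", probably by unbalancing downstream circuits. Subtracting adds those biases together, so an age difference in bias could masquerade as greater sensory dependence. Not every lab finds this, so we need to check.

I will ask for contralateral, ipsilateral and bilateral trials at both ages, with blanks and matched light per site. Each gets its own bias and slope fit, compared with laser-off. Provided that bias cancels bilaterally in both groups, we can compare their remaining sensitivity losses.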